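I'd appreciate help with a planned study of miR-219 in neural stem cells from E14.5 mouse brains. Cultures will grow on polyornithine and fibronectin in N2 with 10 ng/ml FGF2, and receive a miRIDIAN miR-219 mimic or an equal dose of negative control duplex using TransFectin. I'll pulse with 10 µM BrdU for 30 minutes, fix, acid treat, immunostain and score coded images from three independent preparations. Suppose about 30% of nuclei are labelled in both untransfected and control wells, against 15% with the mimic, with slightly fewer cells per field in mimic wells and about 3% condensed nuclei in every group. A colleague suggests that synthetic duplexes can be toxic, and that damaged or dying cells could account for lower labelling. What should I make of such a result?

The natural reading is that the miR-219 mimic reduces proliferation, halving the fraction of cells in S phase during the pulse.

For general duplex or lipid toxicity to explain that, your control duplex should lower labelling too, since it has the same dose and delivery. Instead, it matches untransfected cells at 30%. Toxicity peculiar to the mimic would have to disable or remove about half the cells that would otherwise be replicating, and injury on that scale should bring more condensed nuclei and substantial cell loss. You have 3% condensed nuclei throughout and only slightly fewer cells, which is what reduced division would itself produce. You are also scoring a percentage of the nuclei present, so a sparser field does not automatically lower the value.

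Your controls therefore answer your colleague's concern. Provided the drop is consistent across the three preparations, report that raising miR-219 reduces proliferation of these neural stem cells, with BrdU labelling falling from about 30% to 15% and no detectable increase in death.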